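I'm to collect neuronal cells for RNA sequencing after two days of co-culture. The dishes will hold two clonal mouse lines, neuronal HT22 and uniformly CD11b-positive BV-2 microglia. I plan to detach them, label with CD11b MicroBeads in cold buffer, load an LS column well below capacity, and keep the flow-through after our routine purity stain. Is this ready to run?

I'll be keeping whatever fails to stick. That goes wrong when a mixture includes a population that the label misses, because it travels with the wanted cells and its RNA is credited to them.

Adult mouse brain can behave like this. The non-neuronal antibody cocktail may give 90% purity, or may leave endothelium and oligodendrocytes among the neurons. Laboratories get mixed results, so with brain I would check markers and yield, then add 10 µL of CD31 MicroBeads if endothelium persisted, or try prior anti-O4 depletion for oligodendrocytes.

But what third population could my dishes supply? They contain two clonal lines, and the unwanted one carries the antigen throughout. There are no vessels or oligodendrocytes for extra beads to catch. I'll run the CD11b column and the routine stain as written.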